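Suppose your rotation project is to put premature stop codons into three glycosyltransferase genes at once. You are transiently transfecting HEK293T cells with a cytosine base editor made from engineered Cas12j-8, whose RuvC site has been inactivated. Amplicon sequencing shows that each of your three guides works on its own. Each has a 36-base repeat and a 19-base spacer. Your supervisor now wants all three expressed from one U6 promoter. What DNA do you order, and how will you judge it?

Many of you will recall that Cas12j uses RuvC to cut up its guide array in a test tube. You will conclude that a dead enzyme needs tRNAs or ribozymes to do that job. But the prediction fails in these cells. A plain three-guide array edits about as well as single guides, and editing reportedly persists without even a 3′ HDV ribozyme. So start bare.

First, confirm that you have the activity-enhanced protein. Wild-type Cas12j-8 editors are weak even with one guide.

Second, and this is the central choice, follow U6 with repeat, first spacer, repeat, second spacer, repeat, third spacer and terminator. Use the parts you have already validated.

Third, work out the length. Multiply the guide count by repeat plus spacer length, and add about seven bases for initiation and termination. Three times 55, plus seven, is 172, and then you add cloning ends. Two tRNAs would make that about 80 percent longer.

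Fourth, transfect replicate wells with the array, with each guide alone, and with the three single-guide plasmids mixed. Keep editor DNA and total guide DNA constant. At each gene, divide the array's editing by each control's editing at the same cytosine.

Fifth, decide. If the array matches the mixture within replicate variation, keep it. If both trail the singles, suspect lower dose per guide or competition for the editor. If the array alone trails, try a new spacer order, a terminal repeat or a 3′ ribozyme, and after that internal processing elements. Those are reasonable guesses at a repair.

Why bother with the controls? The evidence is thin, and we don't know how the guides become functional. Good editing doesn't prove that the dead protein processes RNA, or that tRNAs would hurt. Run the comparison again for longer arrays, other cells, low-copy delivery or another Cas12j, and don't assume any of this carries over to purified reactions.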